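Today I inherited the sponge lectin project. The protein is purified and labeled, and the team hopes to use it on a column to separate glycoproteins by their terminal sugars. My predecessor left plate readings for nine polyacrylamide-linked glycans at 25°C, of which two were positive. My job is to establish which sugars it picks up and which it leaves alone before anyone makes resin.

Each of those readings arose from a chain of events: the conjugate stuck to plastic, displayed its sugar in a usable way, and held the lectin through washing. A break anywhere gives the same blank. Antibody staining would confirm that sugar is there, but not that this lectin can get at it. I therefore have seven open questions, and my priority is a second presentation of every candidate.

First, I will order all nine on both human serum albumin and polyacrylamide, with each glycan-free carrier, and flag any sold in only one form.

Second, I will log full structures, spacers and loading. Where possible I want the precursor chain included, since a shortened epitope may fail where a longer one works.

Third, I will coat the pairs together at about 10 µg/ml, verify the coating and titrate the lectin. Each reading gets its own carrier's background subtracted, and comparisons between sugars stay within one carrier.

Fourth, I will do this at both 25°C and 4°C, because cold can reveal weak binding.

Fifth, I will try cells expressing the relevant glycosyltransferases, with empty-vector controls. Their mixed glycans can only corroborate my assignments, but they may expose something that both synthetic forms miss.

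Sixth, I will confirm positives by preincubating the lectin with soluble conjugate, starting near 400 µg/ml, against a non-binding control conjugate. I could instead remove the key sugar enzymatically and verify its loss, remembering that blood group A can protect the H fucose from fucosidase.

My report will count reproducible, specific binding on either carrier and give the carrier and temperature. Discordant pairs will appear unaveraged, labeled presentation-dependent. "No detectable binding" requires failure on both carriers at both temperatures with sound controls. Single-form negatives and those at odds with the cells remain unresolved. The evidence behind this precaution is slender, so only my paired plates can tell me whether any of the seven will change.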